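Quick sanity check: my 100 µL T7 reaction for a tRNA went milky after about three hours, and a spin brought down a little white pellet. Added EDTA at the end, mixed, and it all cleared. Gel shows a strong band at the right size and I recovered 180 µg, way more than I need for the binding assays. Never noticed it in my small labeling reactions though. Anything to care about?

Nothing to worry about. That's almost certainly magnesium pyrophosphate, a normal sign of a productive T7 reaction. Each nucleotide added releases pyrophosphate, which eventually precipitates with magnesium, and EDTA dissolves it by taking the magnesium back. Small labeling reactions usually make too little RNA to reach that point.

With 180 µg at the right size, carry on with your usual cleanup. Gel purification or a desalting column will remove the EDTA and pyrophosphate, whereas ethanol precipitation alone can carry some along. That matters because both bind the magnesium your tRNA needs to fold. Before the binding assays, heat it in magnesium-free buffer at about 80 °C for two minutes, cool to about 60 °C, add magnesium chloride to 10 mM, and let it cool slowly to room temperature.

If you ever need more yield, inorganic pyrophosphatase at about 1 to 5 U/mL prevents the precipitate and keeps magnesium available. For now, I wouldn't change the reaction.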